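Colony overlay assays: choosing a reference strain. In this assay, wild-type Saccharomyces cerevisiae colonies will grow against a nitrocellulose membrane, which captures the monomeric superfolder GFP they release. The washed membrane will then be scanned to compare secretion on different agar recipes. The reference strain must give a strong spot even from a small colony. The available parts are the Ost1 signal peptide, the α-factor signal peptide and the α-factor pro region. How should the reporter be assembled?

It is common to put Ost1 and the pro region together, but that combination releases less of this GFP than Ost1 alone and so weakens the spots.

1. Place GFP immediately after Ost1. It reaches the ER without the pro region and is secreted at least as well as with the full α-factor leader.
2. Also assemble the hybrid and the full leader. Experience is mixed from lab to lab, so the choice needs confirming on our plates.
3. Select a few clones of each with the same copy number, so that gene dosage cannot pass for a leader effect.
4. Run immunoblots of released and cell-associated protein. A spot alone cannot reveal wrong-sized product or GFP held inside.
5. Image the cells if output is low. Where GFP collects in vacuoles, introduce vps10-104. Losing Vps10 domain 1 more than doubles secretion of the direct fusion and largely preserves carboxypeptidase Y sorting.
6. Freeze the strain that releases the most correctly processed GFP, and use it as the reference for every agar recipe.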